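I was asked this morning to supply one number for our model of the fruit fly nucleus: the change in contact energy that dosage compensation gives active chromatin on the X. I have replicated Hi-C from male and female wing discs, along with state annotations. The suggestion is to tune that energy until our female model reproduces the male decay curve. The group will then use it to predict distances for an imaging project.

If energy is the only thing I tune, it will absorb every difference between the sexes. One of those is that the female X is paired. A fibre released from its homolog seems to become more flexible, gaining relatively more distant contacts without any change of state. I could end up fitting an attraction that does not exist. Deleting inter-homolog contacts from the female model would not help, since its chains would retain their paired shapes.

First I need a reliable target. I will thin raw cis counts to equal coverage, balance chromosomes individually without the first two diagonals, and regress log median contact on log distance. I will use 25 kb bins and 50–375 kb if that stretch is straight. The male X should stand out from the female X and from autosomal variation across replicates and normalizations.

Next comes the paired reference. I will use self-avoiding, semiflexible chains with state-labelled beads of 10 kb and 105 nm, rigidity of 1.5 kT, same-state energy of −0.1 kT and density of 0.009 bp/nm³. Homologs will start together, with tethers on roughly all active beads, three quarters of Polycomb beads and half of the rest.

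The essential run starts the copies apart and untethered, with everything else identical, and lets them fold afresh. For both conditions I will collect a few hundred trajectories, score contacts within 160 nm and fit the same range.

I will then calculate, for each state, residual = (male slope − female slope) − (unpaired slope − paired slope). A near-zero residual in inactive chromatin would support my baseline. Only the remaining active shift should set the energy, which I will tune in the unpaired model.

This correction comes from one model with inferred flexibility, so I will vary the tether fractions and hand over a range.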